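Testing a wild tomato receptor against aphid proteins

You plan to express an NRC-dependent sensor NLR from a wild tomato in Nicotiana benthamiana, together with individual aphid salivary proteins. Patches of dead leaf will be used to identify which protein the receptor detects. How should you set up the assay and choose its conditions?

Most people start in wild-type plants and change the promoter if the receptor kills alone. That may fail. The Solanum americanum sensors Rpi-amr5 and Rpc2 activate resident NRC helpers without effectors, even under a promoter intended to moderate expression. Check your tomato sensor for the same risk by infiltrating it alone, beside empty vector, into wild-type and nrc2/3/4 leaves at several densities.

If it is quiet and functional in wild type, stay there. If dilution removes the death, a lower dose may serve, provided effector responses persist. If both genotypes die, exchanging these three helpers will not help.

If only wild type dies, keep the gene and try the donor tomato's NRC2 in the knockout. Donor origin guarantees nothing, so confirm that the helper causes no death with your sensor and supports a known sensor and effector pair. It could still fail with your sensor, which makes negatives inconclusive.

Once it passes, screen the salivary proteins beside a control containing only sensor and helper. Pursue hits that disappear when an unrelated sensor is substituted.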